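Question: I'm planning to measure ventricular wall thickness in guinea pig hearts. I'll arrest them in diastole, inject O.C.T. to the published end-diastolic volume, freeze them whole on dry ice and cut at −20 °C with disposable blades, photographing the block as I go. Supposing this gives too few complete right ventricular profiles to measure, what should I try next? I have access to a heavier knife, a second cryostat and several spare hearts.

Best answer: Before changing how you cut, consider that you'll be freezing a container that is already full. Anything mostly made of water enlarges on freezing, and if its surroundings have gone rigid by then, it may make room by cracking them.

In your preparation, the slender right free wall is the likeliest place for a crack. It could be broken before it ever reaches the cryostat, in which case you'd blame the blade and use up your spares on adjustments that can't help. A gap in the block face with medium running out through it would point that way.

I would try less medium. In small birds, a single predicted stroke volume can be enough to burst the right ventricle as it freezes, probably because the filling expands against stiffened muscle. The working fill there is half a stroke volume, and an end-diastolic target is about threefold too high. I can't promise that guinea pigs behave alike, so test it. Estimate stroke volume from guinea pig data, inject half into each ventricle of a few spares, and leave the freezing and cutting unchanged. If overfilling is responsible, you should get open cavities with unbroken walls. Reduce the fraction further if splits persist, and once one works, keep it for every group.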